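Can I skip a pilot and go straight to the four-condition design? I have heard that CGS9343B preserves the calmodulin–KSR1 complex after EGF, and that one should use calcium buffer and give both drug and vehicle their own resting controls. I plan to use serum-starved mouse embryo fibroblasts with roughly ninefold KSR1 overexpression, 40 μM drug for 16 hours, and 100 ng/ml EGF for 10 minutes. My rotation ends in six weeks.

Yes, adopt it directly. Your cells, dose and timing are the ones for which the pattern holds. EGF removes almost all co-precipitating calmodulin, and the antagonist stops this without shifting resting binding. Resting lanes alone would suggest an inactive drug, while stimulated lanes alone would suggest that it promotes binding.

Keep 1 mM calcium in both lysis and wash buffers, leave out EGTA, and process all four conditions side by side on at least three independent occasions. A precipitation lasting hours will not erase the difference.

As ordinary parts of the experiment, include control IgG and an EGF-only series at 0, 1, 5 and 10 minutes. Also confirm that pretreatment leaves viability, protein levels and resting MEK and ERK association unchanged.

Express calmodulin relative to precipitated KSR1, with resting vehicle as 1. Stimulated minus resting should come to roughly −1 for vehicle and roughly 0 for drug. That demonstrates prevention of the loss, although attributing it specifically to calmodulin antagonism takes further controls. Set up the full design for your first run.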